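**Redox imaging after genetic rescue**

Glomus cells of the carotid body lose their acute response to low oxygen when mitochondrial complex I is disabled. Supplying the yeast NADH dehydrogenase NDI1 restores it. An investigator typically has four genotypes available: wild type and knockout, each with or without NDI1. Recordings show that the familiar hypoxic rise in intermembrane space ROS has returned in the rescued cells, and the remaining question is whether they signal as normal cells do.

The orientation of the replacement enzyme determines where to measure. NDI1 faces the matrix, and peroxide formed there may diffuse outward and pass for the native signal. Matrix-targeted roGFP is therefore needed to distinguish the two states.

Use cells free of other GFP reporters, and record continuously through hypoxia and reoxygenation. After background subtraction, compute R = F400/F484 and ΔR = R(hypoxia) − R(baseline), taking the hypoxic value before oxygen returns. Verify recovery, and finish with 0.1 mM hydrogen peroxide to test the sensor.

The sign of ΔR matters most. Without NDI1 it is negative, probably because matrix dehydrogenases make less ROS when oxygen is scarce. With NDI1 it becomes positive, apparently because accumulated reduced ubiquinone stalls the enzyme and promotes electron leak. This also happens alongside working complex I, so wild type with NDI1 cannot stand in for normal cells.

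Such a reversal indicates rescue with a changed distribution of ROS. Causation remains open, as the NADH response is also restored. The supporting evidence is narrow, and the direction should be retested for other cells, other enzymes or chronic hypoxia.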